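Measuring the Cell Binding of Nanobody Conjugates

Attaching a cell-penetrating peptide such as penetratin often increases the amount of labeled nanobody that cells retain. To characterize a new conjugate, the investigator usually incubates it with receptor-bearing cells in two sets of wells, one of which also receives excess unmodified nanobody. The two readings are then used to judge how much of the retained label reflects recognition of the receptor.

Always run the same pair of incubations on matched receptor-negative cells, preferably a knockout. Unmodified nanobody can suppress receptor-independent binding of the conjugate too, so the decrease on positive cells alone may overstate recognition and is no safe minimum. Calculate:

Specific binding = decrease on positive cells − decrease on negative cells.

This correction rests on limited evidence, so check that both lines fall to similar levels when blocked. If negative cells show no decrease, ordinary subtraction stands. If none are available, describe the signal only as "blockable."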